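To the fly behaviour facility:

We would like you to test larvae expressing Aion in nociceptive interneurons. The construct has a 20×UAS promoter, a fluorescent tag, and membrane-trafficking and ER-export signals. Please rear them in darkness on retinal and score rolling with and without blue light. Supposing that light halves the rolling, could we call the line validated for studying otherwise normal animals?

Thank you for the request. Your test compares a heavily produced, efficiently delivered tool only with itself. Such pairings can supply more protein than cells tolerate, and a disturbance present in both groups goes unseen.

Here both lit and unlit larvae would carry the same opsin load. Halved rolling would show a response to light, but you could be certifying animals that were already deficient.

That is the likely outcome. Aion with these signals depresses baseline nociception from 20×UAS, by an unknown route, and needs only 5×UAS to silence these cells. We suggest sending a 5×UAS version, ideally at the same landing site. We would first compare unlit, retinal-fed larvae of each line with parental and no-retinal controls, and validate only a line that matches them, rolls less after blue light and recovers after a 595 nm reset.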